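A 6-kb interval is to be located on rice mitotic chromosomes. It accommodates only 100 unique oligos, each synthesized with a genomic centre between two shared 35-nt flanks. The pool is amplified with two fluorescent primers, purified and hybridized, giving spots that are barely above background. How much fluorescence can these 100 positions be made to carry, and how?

Start with what PCR produces. One strand has flanks A and B, and its partner has their reverse complements, A′ and B′. Each carries one primer dye. Denatured chromosomal DNA offers a target for both strands, while their non-genomic flanks stay free. The locus therefore displays four different docking sequences.

A secondary oligo labelled at both ends adds two dyes, so:

Maximum dyes per strand = 1 + 2 × (flanks occupied).

The intuitive secondaries, A′ and B′, fill only the first strand, giving an average of (5 + 1)/2 = 3. Adding A and B fills its partner and gives 5. Stopping at two thus sacrifices 2/5, or 40%, of the possible signal. The formula ignores pairing between free secondaries, but in practice that pairing does not erase the advantage.

It follows that all four should be supplied. Make them 33-mers in the primers' colour, dropping the 2 nt adjoining the genomic centre. Denature them with the probe and hybridize overnight at 37°C.

These counts are ceilings, and experimental support is limited. Check that spot intensity rises across zero, two and four secondaries under fixed camera settings.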